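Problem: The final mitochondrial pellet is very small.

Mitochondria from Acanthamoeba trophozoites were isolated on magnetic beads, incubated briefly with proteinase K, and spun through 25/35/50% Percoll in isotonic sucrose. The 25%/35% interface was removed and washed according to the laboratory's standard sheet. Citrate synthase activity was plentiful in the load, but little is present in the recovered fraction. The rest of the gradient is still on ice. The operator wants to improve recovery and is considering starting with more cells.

Collect the 35%/50% interface before discarding that tube. Proteinase K can send intact mitochondria one step below their normal position. The standard sheet describes undigested organelles, which probably carry fragments of other membranes that act as floats. Cutting their protein attachments removes little mass, but the 25% and 35% layers start at only about 1.07 and 1.08 g/mL, so a slight gain in density matters. Using more cells would leave you sampling the same wrong place.

To rescue this preparation, pierce the wall at the lower interface and withdraw about 2 mL. Dilute it with 12 mL of isotonic buffer, spin for 10 minutes at 15,000 g, and assay the pellet.

Confirm the diagnosis on the next run.

1. Make 50% Percoll in 0.28 M sucrose from equal parts of stock and double-strength buffer. Dilute with isotonic buffer for the other steps, and stack 2 mL of 50%, 2 mL of 35% and 4 mL of 25% in two tubes.
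2. Wash inhibitors out of the mitochondria and hold back an untreated control.
3. Digest the remainder for 10 minutes at room temperature, at a dose that cleaves surface proteins but spares those between the membranes.
4. Cool on ice, bring PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Spin for 6 minutes at 12,000 g and resuspend gently.
5. Run control and digest for 60 minutes at about 42,000 g and 4 °C in swinging buckets.
6. Recover both interfaces from each tube as above, and compare mitochondrial and contaminant markers.

Depth alone establishes neither damage nor cleanliness, so check the membranes by protease protection or electron microscopy. The shift has been established in only one strain, and your paired tubes should decide how you amend the sheet.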